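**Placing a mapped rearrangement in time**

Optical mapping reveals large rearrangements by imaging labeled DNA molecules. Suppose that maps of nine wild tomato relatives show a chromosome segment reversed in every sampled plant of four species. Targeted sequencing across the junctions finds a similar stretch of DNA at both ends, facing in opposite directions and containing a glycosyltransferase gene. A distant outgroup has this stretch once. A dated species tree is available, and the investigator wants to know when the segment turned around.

The first estimate should come from which species carry the inversion. Dating the two end copies seems more direct, but it works only if they arose with the inversion, as happens when staggered breaks are repaired. An inversion that breaks between older tandem duplicates also leaves one copy at each end, in opposite orientations. Those copies were already diverging, and can be much older than the rearrangement. The outgroup may simply have branched off before the duplication. Although this history requires two events, it occurs too readily to reject by parsimony.

Proceed as follows.

1. Mark the carriers on the dated tree. Their common ancestor gives the younger limit, and their split from the nearest noncarriers gives the older limit.
2. Align the junctions with each other and with the uninverted region, including noncoding DNA. Shared intergenic sequence and truncated genes favor staggered breaks. Two complete genes suggest earlier duplication.
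3. Build a gene tree with neighboring family members and outgroup genes. Adjacent copies in a close uninverted relative strongly indicate that duplication came first.
4. Calculate the duplication's age as T = K/(2r), where K is corrected divergence per site and r is a per-lineage neutral rate suited to these plants. Use synonymous sites for intact genes and noncoding sites for duplicated segments.
5. Compare T and its uncertainty with the species interval. Assign T to the inversion only if it fits and the structure favors staggered breaks. If T is clearly older, report the two events separately.
6. If neither an interval nor structural evidence is available, report T as an approximate maximum.

Gene conversion after inversion can erase differences and invalidate that maximum, while ancestral polymorphism can make an inversion older than its species interval. Flanking transposons have their own histories and should not be used for this clock.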